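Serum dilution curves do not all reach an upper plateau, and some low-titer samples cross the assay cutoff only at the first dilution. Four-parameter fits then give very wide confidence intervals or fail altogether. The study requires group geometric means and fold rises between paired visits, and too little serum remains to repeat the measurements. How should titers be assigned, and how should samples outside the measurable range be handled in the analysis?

I would assign endpoint titers by interpolating where each curve crosses a fixed cutoff, using log dilution and the two points that bracket it. This needs no upper plateau. Apply the same method to every sample, normalizing to a plate reference serum if available. A sample positive only at the first dilution still has a measurable titer, because the second dilution completes the bracket. A four-parameter fit with shared asymptotes is a good alternative if controls define the plateaus and the curves are reasonably parallel.

Report samples negative at the first dilution as below that limit, and those still positive at the last as above it. Avoid extrapolating, and use a consistent rule for curves that cross twice.

If few samples are out of range, roughly under 10%, calculate geometric means using half the lower limit for negatives and the upper limit for high samples. With more, use censored regression on log titers, with a participant random effect for paired visits.

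Calculate fold rises within participants and summarize them on the log scale. One censored visit gives only a bound: a change from below 50 to 400 is more than eightfold. Two visits below the limit give no measurable ratio. Report the number censored per group and visit, and check whether substituting the full lower limit changes your conclusions.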